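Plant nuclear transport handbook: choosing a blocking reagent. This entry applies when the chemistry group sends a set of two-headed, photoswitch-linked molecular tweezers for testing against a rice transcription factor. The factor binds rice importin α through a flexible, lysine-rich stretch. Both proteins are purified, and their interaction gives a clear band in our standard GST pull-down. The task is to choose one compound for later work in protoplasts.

1. Compare the compounds by fluorescence anisotropy. They can bind glutathione Sepharose, so a pull-down may hide good inhibitors and reward the least sticky one.
2. Titrate importin into 50 nM Cy5-labelled motif peptide in PBS to obtain the reference KD.
3. Preincubate fresh peptide with each tweezer at 20 µM, if soluble, for a fixed time. Tweezers added last may fail to displace a tight complex.
4. Titrate importin from a stock containing matching peptide and tweezer, so neither is diluted.
5. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F is total peptide, x is total importin, and r0 and rmax are the free and saturated anisotropies.
6. Rank by apparent KD over reference KD. Extend curves that lack a plateau, since their KD is poorly determined.
7. Record intensity and run free dye, because tweezers can cause optical artefacts.
8. Confirm with full-length proteins, using pull-downs only if bait-free beads retain neither colour nor prey. Supporting evidence is narrow, and protoplast activity needs its own test.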